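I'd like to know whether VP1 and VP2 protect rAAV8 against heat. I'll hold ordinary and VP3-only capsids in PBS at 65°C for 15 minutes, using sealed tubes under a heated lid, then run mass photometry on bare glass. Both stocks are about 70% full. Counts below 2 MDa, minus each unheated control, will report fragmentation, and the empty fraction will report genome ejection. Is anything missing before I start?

Evaporation would be the usual worry, but the sealed tubes and heated lid cover that. My concern is the assumption that control and treated samples share a background. When the specimen itself produces the background, treatment can change it, and can do so unequally in the groups being compared.

Unheated rAAV8 continually lands on glass and leaves, with unbinding making up about 40% of events. Broad low-mass counts accompany this, probably as a product of brief contacts. Above roughly 60°C, unbinding drops to about 5% or less, probably because exposed VP1/VP2 N-termini grip the glass, and those counts drop too. VP3-only capsids go on unbinding. They will look more fragmented, and you would credit VP1 and VP2 with protection, although both types melt near 74°C.

Your low-mass signal may be mostly artifact, which neither an unheated control nor a buffer blank will remove. Plot signed histograms for all four conditions, and see whether the spreads within 2 MDa either side of zero track the capsid unbinding fraction. Confirm any fragments by sedimentation velocity at 230 and 260 nm. Real genomes can appear around 0.7–1 MDa at this temperature, so measure with and without nuclease, which should remove such a peak.

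Your stocks also contain empties already, whose share will rise if full capsids are lost faster. Before claiming ejection, either use verified empty-free stocks or follow each population against spiked pBR322 on APTES-coated glass.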